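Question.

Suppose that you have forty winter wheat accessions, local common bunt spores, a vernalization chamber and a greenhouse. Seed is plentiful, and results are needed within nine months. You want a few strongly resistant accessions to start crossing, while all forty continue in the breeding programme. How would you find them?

Model answer. An indoor screen would use artificially reared organisms, which often succumb too readily. Cultured heartworm larvae, for instance, are far more drug-sensitive than those from a host, probably through frailty. Likewise, long chilling followed by greenhouse growth can take field-resistant wheat above the 10% bunt cutoff, probably owing to the cold.

That bias misleads when indoor failure is used to reject resistance. Here nothing is rejected, and only strong resistance is sought, which the greenhouse identifies well.

I would therefore screen indoors as usual. I would coat seed with 0.75 g of spores per 100 g, include checks, vernalize for eight weeks at 4 °C and grow to maturity. With the susceptible check above 50%, I would cross the accessions with few or no bunted heads.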